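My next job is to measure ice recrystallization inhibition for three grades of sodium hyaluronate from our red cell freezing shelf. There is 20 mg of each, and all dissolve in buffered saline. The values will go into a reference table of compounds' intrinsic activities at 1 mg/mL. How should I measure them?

The obvious choice, a splat assay in saline, takes each polymer out of the mixture in which it gets used. That can hide activity requiring a partner: hyaluronate can look inert alone and still restrain ice growth among sheep red cells. But this misleads only if I use the number to explain what happens in a cell suspension. The table asks what each compound does by itself, which is exactly what a cell-free assay measures.

I'll therefore compare each grade at 1 mg/mL with plain buffered saline. I'll drop 6 μL from about 1.5 m onto a −78 °C slide, anneal at −8 °C for 20 minutes, and average the ten largest grains per field. Each entry will be the size relative to saline, from three independent replicates.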